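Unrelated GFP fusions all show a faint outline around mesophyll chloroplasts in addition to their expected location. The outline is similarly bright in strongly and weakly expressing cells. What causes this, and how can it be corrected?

The outline is most likely chloroplast autofluorescence, because anything made from your constructs should brighten with expression. Although chlorophyll emits mainly red light, chloroplasts can show a green rim at standard GFP settings that mimics the envelope. Image untransformed mesophyll at identical settings, and if the outline is there, it is background.

1. To reduce autofluorescence, try exciting near 482 nm and detecting at 525 to 542 nm, checking that genuine GFP stays bright. The best settings vary by instrument. Use modest power and healthy, freshly mounted tissue, since damage increases green autofluorescence. A lambda scan should show a broad or red-dominated spectrum instead of GFP's peak near 510 nm.
2. Reflected laser light can also pick out chloroplast edges. Suspect this if the outline fades sharply when you move the start of the detection window from about 495 to 505 nm. Keep that gap, and use a notch filter if available.
3. If untransformed cells are clean, you may be seeing the thin layer of cytoplasm around each plastid, containing cleaved GFP or ER. This should track expression, so check that automatic contrast or gain changes aren't hiding differences. Compare with cytosolic mCherry and look for free GFP on a western blot.

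If background persists, unmix it using reference spectra from GFP and untransformed cells. With lifetime imaging, compare the rim with genuine GFP, typically 2 to 3 ns, and with the usually shorter-lived chloroplast interior. Gating out roughly the first 0.5 to 1 ns removes reflection and much of the chlorophyll signal. Report only the expected locations unless lifetime or spectrum shows that the rim is GFP, since overlap with an envelope marker cannot identify what is emitting.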